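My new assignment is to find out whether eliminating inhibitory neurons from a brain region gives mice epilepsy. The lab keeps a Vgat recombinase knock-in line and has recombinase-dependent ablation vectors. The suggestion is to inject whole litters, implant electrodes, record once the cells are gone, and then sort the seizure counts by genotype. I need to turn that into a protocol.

Sorting by genotype would credit ablation with anything the knock-in does by itself. With Vgat-FlpO, that could be a lot, since a majority of injected, implanted heterozygotes may seize with no ablation at all. The cause is unsettled and other lines may differ, so only EEG from our own operated carriers will tell me. Looking healthy in the cage proves little.

My main comparison must therefore be between carrier siblings, randomly assigned to ablation or control treatment and given the same operation. I also want an ablation I can trigger later, so that each mouse supplies its own starting rate.

I will let them recover for a fortnight and take at least a week of uninterrupted video-EEG, longer if events are sparse. Recording will then run through treatment and four weeks beyond, because late rates alone can look like background. Week by week, I will average the change in daily seizures within each group and take ablated minus control.

If well-monitored control carriers never seize, I can worry less. If mice seize beforehand, I am testing whether cell loss makes existing epilepsy worse.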